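It is tempting to take a protein's position in a micrograph as its home. In isolated leaf cells incubated without light, that can put a protein of the chloroplast's internal membranes in the wrong category, because it lingers in the fluid around them. Its insertion probably requires a proton gradient built up under illumination.

The general point is that synthesis, addressing and transport are separate achievements. The last can fail when the first two are sound, leaving a protein that seems to belong elsewhere or not to work.

Exercise.

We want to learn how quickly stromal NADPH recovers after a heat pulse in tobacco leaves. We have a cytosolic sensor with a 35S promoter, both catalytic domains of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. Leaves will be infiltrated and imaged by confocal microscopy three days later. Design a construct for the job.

Solution. The sensor corresponds to the membrane protein, and the chloroplast envelope is the barrier that it must pass. Merely adding a transit peptide supplies the address and assumes the transport. In fact, this fusion does not accumulate in chloroplasts, so we could lose the experiment or wrongly decide that the sensor is inactive in the stroma.

The comparison tells us to question delivery, but cannot supply the cure, which here concerns the protein's construction. It has to be learned as a fact that the 45-residue linker prevents targeting, whereas 30 residues permit it with no loss of NADPH response. No mechanism is established.

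Accordingly, join the pea ferredoxin-NADP+ reductase transit peptide, the complete NTRC, a 30-residue Gly/Ser/Ala linker and roGFP2. Prepare the 45-residue version with the same peptide for comparison, and postpone stronger peptides or new linker compositions. Before applying heat, confirm that the shorter version lights up chloroplasts and responds to altered NADPH supply.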